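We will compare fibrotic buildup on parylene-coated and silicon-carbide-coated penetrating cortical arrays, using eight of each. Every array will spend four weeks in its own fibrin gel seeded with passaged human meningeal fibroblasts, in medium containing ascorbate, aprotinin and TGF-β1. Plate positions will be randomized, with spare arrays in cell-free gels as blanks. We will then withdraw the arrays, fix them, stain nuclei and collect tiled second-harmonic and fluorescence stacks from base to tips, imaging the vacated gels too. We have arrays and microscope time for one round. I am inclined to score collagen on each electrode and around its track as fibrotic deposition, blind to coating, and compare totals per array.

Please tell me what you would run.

Fibrin is a helpful choice because it gives essentially no second-harmonic signal, so fibrillar collagen should be the cells' own product. Any signal from the coatings will appear in your blanks, and four weeks with ascorbate and aprotinin should allow deposition while preserving the gel.

The larger risk is that fibroblasts given TGF-β1 will make collagen throughout the gel, whether or not an electrode is nearby. Suppose a shank 50 µm across acquires a sheath 10 µm thick, and you score out to 100 µm from its surface. The sheath occupies only about 4% of that volume. Even at five times the surrounding collagen density, it supplies under a fifth of the signal, so halving its collagen changes the total by less than 10%. With eight arrays per coating and perhaps 20% variation between gels, you could reliably detect only about 30%. My dimensions are guesses, but raw totals could easily report how productive each culture was and make different coatings look alike. Cell-free blanks cannot correct for that.

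Withdrawal matters too, since the more adhesive coating may carry out more tissue. Imaging both array and gel largely accounts for that transfer. However, a living, contracted gel may recoil and close its tracks over distances comparable to the sheath thickness, blurring the very layer you need.

I would keep the cultures as planned, but fix each gel with its array in place before withdrawing it. I would then score local excess collagen, adding what remains on the electrode to what lies within a preset band of about 20 µm around its track, and subtracting the amount expected in an equal volume of the same gel, imaged at matching depth well away from the array. Compare that excess blind, with one value per array, as your measure of fibrotic buildup.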